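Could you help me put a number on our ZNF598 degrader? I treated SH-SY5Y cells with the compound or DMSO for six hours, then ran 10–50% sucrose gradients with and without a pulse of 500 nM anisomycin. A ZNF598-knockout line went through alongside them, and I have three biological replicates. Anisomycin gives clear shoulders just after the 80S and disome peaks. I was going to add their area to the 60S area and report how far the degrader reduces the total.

Those shoulders arise when mRNAs carry an extra 40S subunit. Anisomycin produces these halfmers even without ZNF598, so scoring them understates inhibition. Report them separately.

ZNF598 loss suppresses the shift from polysomes into both 60S and 80S. Express all three as fractions of total ribosomal absorbance, and take Δ as anisomycin-treated minus untreated. For each, percentage inhibition is 100 × (ΔDMSO − Δdegrader)/(ΔDMSO − Δknockout). Average those whose controls separate well beyond replicate noise. This score is unvalidated for degraders, so check that the three agree.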